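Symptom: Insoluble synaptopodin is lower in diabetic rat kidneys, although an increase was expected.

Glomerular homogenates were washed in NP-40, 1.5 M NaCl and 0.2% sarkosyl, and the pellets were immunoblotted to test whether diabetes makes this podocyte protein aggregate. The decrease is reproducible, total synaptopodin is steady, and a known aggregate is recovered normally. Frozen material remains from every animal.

Likely cause: Synaptopodin binds actin, which these washes leave in the pellet. The band may chiefly represent functional protein, and it can drop substantially while scarce aggregates increase. Recovering a positive control does not exclude this.

Remedy: Make a harsher fraction, and validate it on pilot tissue first. Actin must be undetectable while a known aggregate remains. Wash harder if actin persists, and more gently if the aggregate is lost.

Work at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate with 0.5% Triton X-100. Centrifuge for 20 minutes at 20,000 × g, resuspend and repeat.
2. Give two washes in 1.6 M sucrose containing 0.5% Triton. From this step onward, spin for 45 minutes at 130,000 × g.
3. Leave for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without the enzyme.
4. Give two washes in 0.5% sarkosyl.
5. Take up the residue in 8 M urea with 1% SDS.

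Readout: Blot each rat's homogenate, mild pellet and harsh pellet. Judge aggregation from the last. If its bands are too weak to measure, score presence or absence blind and compare proportions. Check whether positive rats have weaker mild pellets, ideally within each group too. With steady totals, that pattern supports a move from functional to aggregated protein without proving it.

Limits: Evidence for such reversals is narrow, and actin binding is an inferred explanation, so check your own mild pellets for actin. Raising sarkosyl alone may be insufficient, and harsh washing sacrifices some true aggregates. Until you re-extract, report possible loss of cytoskeleton-bound synaptopodin and say that aggregation is undetermined and could be higher.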